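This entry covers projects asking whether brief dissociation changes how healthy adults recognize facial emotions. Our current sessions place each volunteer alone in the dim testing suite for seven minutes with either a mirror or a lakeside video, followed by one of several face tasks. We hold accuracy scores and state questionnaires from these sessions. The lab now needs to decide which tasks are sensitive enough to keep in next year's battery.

1. Run a reading control before discarding any task. Display a neutral factual article, matching the suite, lighting, and duration. Solitary, passive viewing of the lakeside video can itself raise depersonalization/derealization (DPDR) in average and high dissociators, making a sensitive task look useless. Retain the video only as an extra arm.

2. Collect trait dissociation on another day, so that the session cannot color the answers.

3. Record DPDR and absorption separately at baseline, after induction, and after the task. Readers can become absorbed without feeling detached, and a combined score blurs that distinction.

4. Start the face task immediately and keep it brief, because the state may fade within about ten minutes.

5. Fit condition × time × trait to the state scores, allowing for repeated measures. Inspect the readers' DPDR change at low, average, and high trait levels, since reading has had little testing. If it rises, a null result cannot disqualify a task.

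6. Judge each task by contrasting reading with both inducing arms, then video with mirror. The second contrast alone only compares two inductions.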